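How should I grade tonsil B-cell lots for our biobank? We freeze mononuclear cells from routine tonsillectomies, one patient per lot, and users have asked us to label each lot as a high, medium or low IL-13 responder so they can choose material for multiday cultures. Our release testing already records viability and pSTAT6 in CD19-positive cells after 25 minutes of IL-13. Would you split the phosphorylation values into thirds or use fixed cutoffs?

I would add an overnight assay before setting any boundaries. Your users care about what the cells go on to do, and phosphorylation can overstate that. People differ in their expression of a truncated IL-13Rα1 called IL-13Rα1-LOR1a. This receptor supports the early STAT6 signal while antagonizing its full-length counterpart and weakening later gene expression. Wherever you put a pSTAT6 cutoff, a poorly responding lot could land above it. Staining for surface receptor will not help, because both forms are detected.

Thaw a vial per lot and enrich the B cells by negative selection. Set up paired wells, one with medium and one with IL-13, initially at 20 ng/mL. About 24 hours later, stain both with a viability dye, anti-CD19 and anti-CD23. Gate on live B cells, then subtract the CD23-positive percentage in medium from the percentage in IL-13. Assign grades from that difference. The control has to spend the same time in the incubator, since CD23 on newly isolated cells varies greatly and soon falls.

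Before processing the whole bank, try several concentrations and both one and two days on a handful of lots. If positivity approaches the ceiling, use less cytokine or switch to median CD23 fluorescence with the background subtracted.

Keep an early pSTAT6 measurement, at about 30 minutes on separate cells, and graph it against CD23 gain. A lot that fails both may simply have thawed badly. One that phosphorylates well without gaining CD23 probably has a block further downstream. You can investigate with RT-qPCR specific for each isoform, using RNA taken at the CD23 harvest because the balance drifts in culture.

Evidence across donors is still sparse, and I would not assume that the mismatch is the same size in tonsil as in blood. Tonsils also vary in B-cell subset composition, so record that. Verify your best and worst lots with a second thaw, and describe the grade in the catalog as "CD23 induction," without implying that it predicts IgE production.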